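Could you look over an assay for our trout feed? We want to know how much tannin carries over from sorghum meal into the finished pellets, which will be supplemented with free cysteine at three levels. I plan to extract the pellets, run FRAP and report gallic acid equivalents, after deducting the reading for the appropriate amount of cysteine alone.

That deduction can leave tannin badly overestimated. With simple phenols in solution, a barely responsive thiol at twofold molar excess roughly doubles the signal, and exceptionally almost quintuples it. The thiol could be adding to quinones and redox cycling, or the phenol could be passing the thiol's electrons to iron.

To see whether pellet tannins follow suit, assay extract, cysteine and both at matched concentrations. CUPRAC would give only a total. If the mixture tops the sum by over about 10%, add 2.5 moles of mercury(II) acetate (highly toxic, hazardous waste) per mole of thiol before the reagent, and report masked values once a fresh spike passes.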